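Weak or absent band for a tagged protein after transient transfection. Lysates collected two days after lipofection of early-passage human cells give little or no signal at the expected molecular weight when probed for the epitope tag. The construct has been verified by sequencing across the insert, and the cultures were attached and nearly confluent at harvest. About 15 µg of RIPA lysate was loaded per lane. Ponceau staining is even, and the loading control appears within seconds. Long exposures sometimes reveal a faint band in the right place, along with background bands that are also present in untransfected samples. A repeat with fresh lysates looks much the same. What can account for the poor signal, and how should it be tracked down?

The likeliest cause is low transfection efficiency. Early-passage human cells often lipofect poorly, so a few expressing cells are diluted by all the rest. Even Ponceau staining and a strong loading control argue against general loading or transfer problems.

The quickest test is to transfect the construct into both these cells and HEK293T cells, with parallel GFP wells, and blot alongside a known tagged protein.

A strong 293T band with few green primary cells usually points to delivery. Transfect at 60 to 70% confluence with endotoxin-free DNA, titrate the reagent, and load 30 to 40 µg. If these are endothelial or vascular smooth muscle cells, innate DNA sensing may also suppress expression, so test the TBK1/IKKε inhibitor MRT67307 at 5 µM for the first 24 hours, replenishing it at any medium change. If efficiency stays below roughly 10 to 20%, switch to nucleofection, mRNA or lentivirus.

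Good GFP expression with a weak band suggests an unstable or poorly extracted protein. Harvest at 24 hours, try 10 µM MG132 for the last 4 to 6 hours, and lyse one well directly in SDS sample buffer, since RIPA can leave nuclear and cytoskeletal proteins in the pellet.

If the known tagged protein is also faint, replace or titrate the tag antibody. If only your construct fails in 293T cells, sequence the whole plasmid and check the promoter, Kozak sequence and tag frame, which insert sequencing can miss.

Trust the faint band only if it is absent from untransfected lysate. Immunoprecipitating the tag can help confirm it.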